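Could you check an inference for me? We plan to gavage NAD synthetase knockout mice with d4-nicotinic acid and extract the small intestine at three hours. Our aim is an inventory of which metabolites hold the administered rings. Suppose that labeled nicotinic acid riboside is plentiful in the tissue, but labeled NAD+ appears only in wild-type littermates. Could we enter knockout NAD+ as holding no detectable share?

Poor absorption is the usual objection, but abundant labeled riboside would dispose of that.

More interesting is your reliance on a missing label. A tracer overlooks any contribution that leaves its marked atoms behind, which misleads when the question is how much product was made. In these knockouts, nicotinic acid can raise unlabeled NAD+, probably because the enzyme BST1 replaces the riboside's labeled base with endogenous nicotinamide.

Your inventory, however, asks only where the rings go. That exchange may well occur, but the unlabeled NAD+ it yields contains none of your rings. Sum the labeled forms as usual, corrected for natural abundance, and report knockout NAD+ as holding no detectable share at three hours.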